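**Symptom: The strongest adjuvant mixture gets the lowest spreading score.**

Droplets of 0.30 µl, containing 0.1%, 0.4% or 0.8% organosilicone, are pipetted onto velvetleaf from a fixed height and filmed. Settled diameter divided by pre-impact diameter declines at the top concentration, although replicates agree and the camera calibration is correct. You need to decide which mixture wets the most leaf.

**Possible cause:** Air bubbles can enlarge droplets of the stronger mixtures before impact, lowering the ratio even when they wet more leaf. Support for this is qualitative, so look for bubbles in your footage.

**Remedy:** Base the choice on wetted area A, traced from above at a common time after settling and at equal liquid volume V. If a ratio is required, divide √(4A/π) by (6V/π)^(1/3), which is 0.831 mm here. To recover footprint diameters from old scores, multiply each by that droplet's own imaged diameter, because using the nominal one keeps the error.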